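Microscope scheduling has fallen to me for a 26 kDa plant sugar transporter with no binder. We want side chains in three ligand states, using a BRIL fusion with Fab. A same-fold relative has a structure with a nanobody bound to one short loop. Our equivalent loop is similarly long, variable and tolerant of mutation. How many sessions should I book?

Any estimate assumes that more particles buy more detail. That can fail when alignment follows an appendage that sways, because additional images repeat the same smear. If our BRIL junctions bend, I could spend three sessions on three unbuildable maps.

A grafted epitope can outperform BRIL, probably by being stiffer. The evidence is one mitochondrial carrier, so I must test it on our fold.

I'll book one pilot, leaving time for cloning. We'll move the relative's whole epitope segment across, in register and without linkers, along with its supporting residues. We'll adapt the nanobody to the universal Fab, NabFab, add that Fab and its elbow nanobody, and verify transport and coelution of all four. I'll reserve three full sessions once the transporter's own helices show emerging side chains.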